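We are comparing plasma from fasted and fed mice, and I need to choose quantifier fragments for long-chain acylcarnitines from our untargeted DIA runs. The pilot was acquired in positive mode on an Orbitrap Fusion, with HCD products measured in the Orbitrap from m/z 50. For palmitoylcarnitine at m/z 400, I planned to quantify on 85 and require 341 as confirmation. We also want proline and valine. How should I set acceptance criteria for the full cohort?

Settle the scan range before fixing any ion ratios, or you may reject genuine peaks. A first mass of 50 is fine on a Q Exactive, but Fusion sensitivity falls off above approximately five times that value. Your confirming ion at 341 lies well past the resulting limit of 250.

First, make a version starting near 85, which reaches about 425. Your quantifier at 85.03 would sit at the very edge, so try 80 too, reaching about 400.

Next, run short-, medium- and long-chain standards from 50, 70, 80 and 85 with unchanged collision energy and ion filling. This check matters because findings vary among labs. Watch the absolute signals at 341 and 400. If they grow as the start rises, the scan range was suppressing them. Adopt the lowest start that preserves your heaviest required ions.

Then cover proline and valine with separate scans from 50, since their fragments at 70 and 72 would otherwise be lost.

Finally, optimize collision energy and derive your acceptance ratios from standards acquired with the finished method.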